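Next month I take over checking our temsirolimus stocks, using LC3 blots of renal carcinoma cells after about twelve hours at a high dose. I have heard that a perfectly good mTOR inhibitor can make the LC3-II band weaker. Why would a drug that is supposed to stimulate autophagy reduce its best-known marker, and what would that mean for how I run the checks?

I have to think of LC3-II as a pool that autophagy both fills and drains. Its level tells me only the balance. In RCC4 cells, 40 µM temsirolimus reduces puncta at 9 hours and LC3-II at 9–16 hours, while phospho-S6 disappears. If I insisted on a rise, I would throw away working drug.

The probable explanation is faster autophagosome clearance. Chloroquine, which inhibits lysosomes, blocks the loss of puncta, although it could also mask a fall caused by reduced formation. RCC4's high basal autophagy might contribute, but the dose or late sampling could matter as much. So I can't read the direction off my own baseline, and I need to measure it.

I'll treat with vehicle or a trusted stock at my dose and time, each with and without chloroquine, and blot for LC3-II, phospho-S6 and total S6. Chloroquine can partly restore S6 phosphorylation, so I'll judge that only in lanes without it. If phospho-S6 persists, I'll check the drug and dosing before reading LC3.

To probe the cause, I'll add chloroquine for just the last 2 hours. That also keeps co-treatment short, which matters because the two drugs at 40 µM each kill RCC4 cells by 18 hours. I'll compare how much LC3-II chloroquine adds with drug and with vehicle. More with drug supports higher flux. Less suggests reduced formation at that point, without excluding earlier rapid clearance that used up LC3. This needs the blot, since chloroquine alone can make every cell punctate.

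The stock checks don't have to wait for a mechanism. I'll set limits from at least three trusted-stock runs without chloroquine. If those reproducibly show a rise, I'll require one. If they show a fall, I'll accept stocks that fall within those limits under the same conditions and lose phospho-S6 with total S6 unchanged.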